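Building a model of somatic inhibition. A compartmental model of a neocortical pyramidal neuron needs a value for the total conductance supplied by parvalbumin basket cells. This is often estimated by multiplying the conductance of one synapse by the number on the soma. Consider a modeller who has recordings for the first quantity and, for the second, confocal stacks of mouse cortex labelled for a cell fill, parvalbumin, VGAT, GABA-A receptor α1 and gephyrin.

Take the synapse number from boutons containing parvalbumin and VGAT that have α1 at their interface with the soma. Record gephyrin as a separate property. It is undetectable at about 20–35% of true somatic inhibitory synapses, so requiring it would underestimate total conductance and overrepresent large terminals. Undetected gephyrin does not imply a silent synapse. Avoid applying a standard correction, because the missing share depends on cell and method. Published findings are mixed, so verify a sample of gephyrin-negative contacts by serial electron microscopy before fixing the model parameter.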